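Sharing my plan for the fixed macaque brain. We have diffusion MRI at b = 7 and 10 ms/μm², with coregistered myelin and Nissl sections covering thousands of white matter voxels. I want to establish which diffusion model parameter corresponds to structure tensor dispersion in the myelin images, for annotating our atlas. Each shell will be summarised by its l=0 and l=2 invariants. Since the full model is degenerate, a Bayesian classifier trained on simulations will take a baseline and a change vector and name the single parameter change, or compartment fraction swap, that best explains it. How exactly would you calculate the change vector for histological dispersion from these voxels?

The obvious calculation is to subtract the mean invariants of low dispersion voxels from those of high dispersion voxels, or to regress each invariant on dispersion alone. Thousands of voxels would make either estimate precise, and modest registration error should mainly weaken it. The larger difficulty is that the classifier assumes one underlying change. Across white matter, dispersion is likely to covary with myelin content and cell density, so a simple slope would mix several changes, and the classifier could confidently name a fraction swap.

The physics shows why. Pure orientation dispersion leaves l=0 unchanged and reduces l=2. At these high b values, l=0 is sensitive to the restricted compartment fractions, so even modest covariation with axon or soma content would rotate the vector away from the dispersion pattern. The myelin and Nissl sections provide a way to hold those properties approximately constant.

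The appropriate calculation is therefore a multiple regression. Each voxel supplies four invariants, normalised and transformed exactly as in the training simulations. Each invariant is regressed on an intercept, histological dispersion, myelin stained area fraction and Nissl stained area fraction, with all predictors centred. The four intercepts form the baseline. The four partial dispersion coefficients, multiplied by a small dispersion step within the trained range of changes, form the change vector.

Two precautions matter. The fit should use voxels whose fibres lie mainly in the section plane, since a two dimensional structure tensor misrepresents the others. The vector's covariance should come from bootstrapping spatial blocks or whole sections, since neighbouring voxels are not independent.

The classifier should receive this adjusted vector with its baseline and covariance. It will probably show little l=0 change and similar proportional falls in l=2 amplitude in both shells, selecting orientation dispersion, although imperfect staining proxies could leave some confounding.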